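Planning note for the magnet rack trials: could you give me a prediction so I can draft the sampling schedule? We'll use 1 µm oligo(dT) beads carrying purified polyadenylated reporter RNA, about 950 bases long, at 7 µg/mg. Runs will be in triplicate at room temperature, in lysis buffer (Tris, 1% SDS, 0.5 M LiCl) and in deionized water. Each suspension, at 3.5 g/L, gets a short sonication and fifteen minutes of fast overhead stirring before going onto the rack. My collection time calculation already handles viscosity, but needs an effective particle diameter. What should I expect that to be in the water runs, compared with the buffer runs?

My first thought is that salt screens charge. That would give clumps in 0.5 M LiCl and single beads in water. But are the bead surfaces the same in both liquids?

Where is the RNA? In buffer, salt stabilizes the pairing between its tail and oligo(dT), so it stays bound. Deionized water is an eluent. After sonication and fifteen minutes of stirring, I expect some RNA to come off, even at room temperature. The water runs therefore cannot count on an intact, charged RNA coat.

What else is missing in water? The detergent is. Beads like these usually have polymer surfaces with some hydrophobic character. In buffer, 1% SDS can cover sticky patches, add charge and keep the beads wetted. This kind of buffer is routinely used to keep them suspended during capture, so I doubt that salt alone will clump them much.

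Would charge still keep them apart in water? It might, since the oligo(dT) remains attached. But exposed patches can stick on contact, and the remaining RNA could bridge neighbours. At 3.5 g/L, fast stirring supplies many collisions. Does sonication settle this? Probably not, because it comes first and leaves fifteen minutes for clusters to form again.

What would clusters do on the rack? Magnetic force grows with volume and drag with diameter. A compact cluster of twice the diameter moves up to four times faster, and a loose one gains less. A schedule built on single beads could miss most of the collection curve.

I expect a larger effective diameter in water, plausibly a few micrometres, against roughly 1 µm in buffer. I am only moderately sure of the direction and less sure of the size. Draft the water schedule for faster collection, with dense early samples and a last point at the single bead time. Check a drop under the microscope right after stirring before fixing the diameter.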